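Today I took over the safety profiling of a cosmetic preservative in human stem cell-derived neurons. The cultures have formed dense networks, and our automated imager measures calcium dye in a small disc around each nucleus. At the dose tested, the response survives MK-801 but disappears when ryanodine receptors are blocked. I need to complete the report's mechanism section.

Those discs sample only somata, so I could be overlooking substantial NMDA receptor influx, probably in the processes. I do not know whether these human cells behave that way, and I need to check.

I will measure neurites and total cellular area alongside the discs at several doses, confirming that each detects NMDA. Then I will test any negative result by ⁴⁵Ca uptake, with and without MK-801, against matched controls. Meanwhile, my report can say that the somatic response requires stores, leaving influx elsewhere open.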